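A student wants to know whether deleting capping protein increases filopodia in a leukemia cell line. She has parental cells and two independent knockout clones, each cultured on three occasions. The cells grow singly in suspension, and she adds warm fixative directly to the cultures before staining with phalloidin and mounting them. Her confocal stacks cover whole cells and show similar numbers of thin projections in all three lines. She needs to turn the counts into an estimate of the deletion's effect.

A filopodia count reflects both a cell's actin machinery and whatever the cell was attached to while alive. The right comparison follows from this.

1. Write the mean parental count under condition s as P(s), and the knockout count as K(s). The effect of the deletion is D(s) = K(s) − P(s). Both terms must come from the same condition, since surroundings affect normal cells too.

2. Consider when D(s) misleads. Fibroblasts without capping protein can build excess stress fibers and focal adhesions on fibronectin and show no extra filopodia, although they form many on bare glass or poly-L-lysine. Increased membrane tension is a proposed explanation that remains untested.

3. Express this as D(s) = E − M(s), where E is the effect without strong adhesion and M(s) is the amount that adhesion hides. On fibronectin alone, a difference near zero could mean either that E is small or that M cancels it. Separating these possibilities requires weakly adhesive surfaces.

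4. Ask whether M applies to these samples. The student's cells grew and were fixed in suspension, so they met a slide only after they could no longer spread or assemble adhesions. M is therefore zero and D = E. The ordinary comparison is sufficient, and she needs no coating series.

5. Check that the stacks are unsaturated, because knockouts may stain much more brightly. Count filopodia through each whole cell using one set of criteria, and measure their lengths from cell edge to tip.

6. Average the counts within each culture. For each clone, subtract the parental mean from the same occasion, then report the average of the three differences with its confidence interval.

If both clones give differences near zero, she can conclude that the deletion produced no detectable increase in this line in suspension. The intervals show how large an increase remains compatible with her data.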